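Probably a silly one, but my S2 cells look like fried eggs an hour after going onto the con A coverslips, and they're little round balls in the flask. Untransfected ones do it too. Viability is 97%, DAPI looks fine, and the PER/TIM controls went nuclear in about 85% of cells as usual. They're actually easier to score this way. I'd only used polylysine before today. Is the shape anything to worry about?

No, that's just what healthy S2 cells do on con A. The lectin binds their surface glycoproteins and prompts them to spread a thin, circular sheet of actin-rich cytoplasm, leaving the nucleus and most organelles in the middle as the yolk. On polylysine they stick but stay much rounder, which is why you haven't seen it before.

Your viability, DAPI and usual 85% nuclear entry all say the cells are fine, so keep the con A and enjoy the easier scoring. Just use the same coating and spreading time for all samples you compare, since flattening changes measured intensities, and recheck any automated size or intensity thresholds you set on polylysine.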